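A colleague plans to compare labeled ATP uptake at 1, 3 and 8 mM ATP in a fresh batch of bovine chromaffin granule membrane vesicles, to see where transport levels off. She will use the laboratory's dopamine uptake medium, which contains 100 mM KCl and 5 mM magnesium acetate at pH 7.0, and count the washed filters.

That medium suits dopamine, but ATP uptake nearly disappears above about 50 mM chloride. Lost membrane potential does not account for this collapse. Simply choosing one lower concentration would still distort her curve, because the chloride optimum rises with ATP. She should avoid phosphoenolpyruvate, sulfate and phosphate, which inhibit uptake, and regenerate ATP with creatine phosphate and creatine kinase. Above all, she should use about 5, 9 and 20 mM KCl for her three ATP levels, balancing the salt with potassium gluconate.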